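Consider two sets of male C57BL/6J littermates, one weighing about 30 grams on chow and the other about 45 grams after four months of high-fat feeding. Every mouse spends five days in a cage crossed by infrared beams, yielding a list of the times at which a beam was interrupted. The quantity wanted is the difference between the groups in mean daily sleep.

Interruptions arise from movement, so scoring gaps gives:

Scored sleep = true sleep + wake counted as sleep − sleep missed.

Call the last two terms together the bias. Subtracting group means gives:

Scored difference = true difference + (obese bias − lean bias).

The bracket can be negative enough to cancel obesity's extra sleep, and cutoffs of 20, 30, 40 or 50 seconds do not remove the mismatch. Wider bodies might trip beams more easily, though this is untested. Diet can also change sleep without corresponding movement changes. Since beams alone cannot supply the bracket, report counts as locomotor activity and obtain sleep from EEG/EMG.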